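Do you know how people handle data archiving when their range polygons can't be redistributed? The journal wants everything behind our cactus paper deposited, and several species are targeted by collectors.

The usual solution is to deposit everything you're entitled to share, plus enough information for someone to obtain the rest. Most journals allow exceptions for third-party data and sensitive species, so email the editor now with your proposed arrangement.

For the polygons, give the provider, version, download date, species list and access instructions. Put your code, name matching table and the derived values behind each figure in Zenodo or Dryad. Check that the licence permits those derivatives, since a species-by-cell matrix can effectively reproduce the ranges, and get written permission if it's unclear. Dryad requires CC0, so Zenodo is better if you need other terms or restricted files.

Treat collector risk separately, because it applies to your own records too. I'd publish summaries such as richness per cell without species identities, and generalise any sensitive localities to 0.1 to 1 degree, depending on the threat. For narrow endemics, even a coarse cell plus a habitat description can give the site away, so withhold those locations entirely. GBIF's guidance on generalising sensitive occurrence data is a useful standard, and the IUCN Cactus and Succulent Plants Specialist Group can advise on particular species. Keep precise records under controlled access with an institution, which will outlast your email address.

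Your statement could read: "Range polygons are available from [provider, version] and cannot be redistributed under its licence. Code and aggregated data are archived at [DOI]. Precise localities are withheld because of illegal collection risk and may be requested from [institution]." If the editor wants a runnable analysis, add dummy polygons and ask the provider about confidential reviewer access.

Before uploading, check photo GPS tags, saved R workspaces, Git history and voucher numbers, all of which can reveal localities you've removed elsewhere.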